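A response that needs only a fraction of a protein's activity can survive the loss of the rest. I've been reading about bacterial sensor kinases, enzymes that relay signals by phosphorylating themselves. Badly weakened mutants can still control a downstream reporter normally, and their defects emerge when the purified enzymes are assayed. Molecule and cell give different answers.

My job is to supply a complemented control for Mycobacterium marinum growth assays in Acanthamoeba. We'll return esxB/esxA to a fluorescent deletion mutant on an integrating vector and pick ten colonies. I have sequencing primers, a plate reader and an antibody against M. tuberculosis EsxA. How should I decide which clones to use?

I too could measure either a molecule or its distant consequence, and if the consequence plateaus early, the two will disagree. EsxA abundance corresponds to kinase activity, and intracellular growth to the reporter. Choosing by band could therefore cost me working clones. My remedy runs the other way, though, because the downstream outcome is what I need.

In Dictyostelium, a complement with undetectable EsxA can grow roughly like wild type, probably because very little suffices. In Acanthamoeba that's only a suspicion, which infection will settle. I'll require correct integration, an unmutated insert, absence of the native locus and healthy broth growth. Then I'll choose three clones, with or without bands, and compare them with wild type and mutant in at least three independent infections, reporting every one.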